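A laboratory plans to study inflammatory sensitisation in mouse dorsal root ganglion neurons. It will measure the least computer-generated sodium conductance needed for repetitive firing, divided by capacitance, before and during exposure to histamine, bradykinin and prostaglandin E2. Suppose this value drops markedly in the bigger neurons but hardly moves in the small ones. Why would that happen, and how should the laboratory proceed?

A drop is the starting threshold minus the final one. In adult male rats, small neurons start lower and both classes finish alike, so larger cells drop further. Whether limited room to fall or a stronger action on larger cells is responsible remains unresolved.

For mice, first measure about eight cells per class alongside time-matched solvent controls. Use each condition's own rheobase and absolute differences, keeping zeros. This identifies the better signal without explaining it. Unless the question requires C-fibre nociceptors, adopt whichever class clearly shifts more beyond drift.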